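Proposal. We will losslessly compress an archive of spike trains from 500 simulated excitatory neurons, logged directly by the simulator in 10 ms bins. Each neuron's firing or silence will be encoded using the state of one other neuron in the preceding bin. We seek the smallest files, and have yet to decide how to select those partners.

Review. Spike-sorting errors would be the customary objection, but directly logged spikes have none. The natural criterion, lagged mutual information, responds to more than one trait, and such measures mislead when read as evidence of just one. Gut staining that signals leakage in macaques, for instance, also flags healthy green monkeys, possibly through local retention of bacterial material.

Here, anticorrelated and mostly unconnected pairs may well rank highly, and a search for synapses would need to remove them by sign. The harm, however, depends on interpreting the score as excitation. You only want shorter files, and predicting silence saves bits just as predicting firing does. Mutual information measures exactly that ideal saving. For each neuron, choose the partner with the highest unsigned score and encode accordingly.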